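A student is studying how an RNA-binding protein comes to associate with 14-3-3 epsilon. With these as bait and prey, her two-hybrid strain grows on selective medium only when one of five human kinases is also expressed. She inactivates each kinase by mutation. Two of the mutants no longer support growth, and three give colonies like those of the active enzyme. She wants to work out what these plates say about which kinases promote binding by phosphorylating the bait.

Begin with what produces a colony. The reporter fires when enough prey is held near the bait. In a simplified model, let B be the recruitment caused by a kinase physically bridging the two, P the extra recruitment caused by bait phosphorylation, and T the amount needed for full growth.

An active kinase gives full growth when B + P ≥ T. A dead kinase that folds and binds normally does so when B ≥ T.

If B already reaches T, both conditions hold whether P is zero or very large. Equal growth therefore places no upper limit on P, and discarding those three kinases would assume P = 0 without measuring it. A large B is plausible because 14-3-3 binds many kinases, although the model cannot say how common this is.

The procedure follows from the need to measure the catalytic contribution separately.

1. Repeat the yeast test with dead-kinase and empty-prey controls. Remove irreproducible or prey-independent hits, and mark those with growing dead mutants as undetermined for phosphorylation.
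2. Co-immunoprecipitate each kinase form with the prey. Binding makes B plausible but leaves P open.
3. Express bait in mammalian cells with active kinase, dead kinase or vector, at comparable levels. For immunoprecipitated bait, calculate F = phosphoprotein stain / total protein.
4. Using equivalent lysates and immobilized recombinant prey, calculate R = bound bait / input bait.
5. Advance a kinase when its active form raises F and R above both controls beyond replicate variation. The dead form controls for the protein's presence, and the vector sets the baseline. Since F sums over all sites and can miss one, a negative means "not detected".
6. Titrate both forms in a functional assay, beginning with candidates that needed activity in yeast and do not bind prey.

Assigning the site still takes a non-phosphorylatable bait, showing directness takes purified proteins, and establishing physiological relevance takes perturbation of the endogenous kinase.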